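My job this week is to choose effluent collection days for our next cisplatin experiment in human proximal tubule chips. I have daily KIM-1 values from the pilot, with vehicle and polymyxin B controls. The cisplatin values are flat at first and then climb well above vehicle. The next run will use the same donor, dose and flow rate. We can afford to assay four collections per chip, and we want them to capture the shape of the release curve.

KIM-1 reports only injuries that prompt cells to express and shed it. With an untested compound, a flat trace could conceal cell death despite a good polymyxin response, and I would need chip viability and exposure measurements before calling it harmless. But cisplatin has already raised the marker under our exact conditions, and I am simply following that rise.

I can use the pilot as it stands. I will plot each chip against vehicle and choose baseline, the first clear increase, the middle of the climb and the day of highest release.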